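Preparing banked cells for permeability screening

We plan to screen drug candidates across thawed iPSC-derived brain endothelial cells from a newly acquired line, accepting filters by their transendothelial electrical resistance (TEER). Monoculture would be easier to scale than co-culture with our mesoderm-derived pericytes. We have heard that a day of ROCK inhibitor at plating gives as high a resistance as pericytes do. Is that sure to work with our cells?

It is worth doing, though with frozen stocks of a different line you need to confirm the result. In fresh cells from at least one line, plating without Y-27632 roughly halves peak TEER, and resistance falls within days. Pericytes below the filter restore the peak. With the inhibitor, TEER stays high for a week and pericytes bring no measurable extra. Recovery from plating injury is the leading explanation, ahead of the possibility that both treatments push the barrier to one upper limit.

1. Pool the thawed cells and allocate replicate filters to four groups: neither treatment, inhibitor alone, pericytes alone and both. A single pool keeps differences between vials out of the comparison.

2. Seed on collagen IV/fibronectin, giving the two inhibitor groups 10 µM Y-27632. This is the step that matters most, since the drug improves attachment and spreading, and a weak control exaggerates the value of co-culture.

3. Change every group to drug-free endothelial medium at 24 hours, so that later readings are made in matching medium.

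4. Transfer the co-culture inserts into wells holding one pericyte per five endothelial cells. Pericytes act through the medium and need no contact. At this ratio, putting them on the seeding surface before or with fresh endothelial cells lowers TEER by about 90%.

5. Record TEER every day for a week to capture both the peak and its duration. Microscopy cannot substitute, because weak monolayers can be confluent with normal junction staining.

6. Compare each co-culture with its matching monoculture. A benefit found only without the drug depends on plating conditions, whereas one that survives treatment is additional enhancement.

7. Run your permeability readout on the same four groups, particularly for compounds that cross by transcytosis. Equal resistance does not establish equal transport.

Adopt the inhibitor now as inexpensive insurance, and choose monoculture for the screen only if treated filters perform as well without pericytes as with them.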